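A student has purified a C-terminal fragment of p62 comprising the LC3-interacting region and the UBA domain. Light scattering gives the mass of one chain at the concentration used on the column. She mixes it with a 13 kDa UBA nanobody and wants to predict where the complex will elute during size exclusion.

Larger particles enter fewer pores and elute earlier. For n subunits of mass m, each carrying one nanobody, particle mass is n(m + 13 kDa).

Binding can therefore shrink a particle if n falls. That can happen with full-length p62, whose PB1-dependent oligomers may be disrupted even by a UBA binder.

This fragment lacks PB1 and already has n = 1, so mass can only rise, to m + 13 kDa. Expect earlier elution as usual. Run each component and the mixture, then confirm both proteins in the shifted peak on a gel.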